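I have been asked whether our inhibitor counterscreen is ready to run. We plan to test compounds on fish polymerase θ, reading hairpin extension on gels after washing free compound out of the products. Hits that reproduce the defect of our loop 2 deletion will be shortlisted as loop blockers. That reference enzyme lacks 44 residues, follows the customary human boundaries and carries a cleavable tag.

Fluorescent compounds are the usual worry, but these are washed away before detection.

What bothers me is that one large alteration defines what losing a single function looks like. Functions share parts, so such a reference can be broken in two ways. Depleting Sec22b to stop one delivery route in immune cells can also deplete a class of endosomes, possibly giving that route too much credit for antigen presentation.

Our reference loses both the flexible loop and its hinge, so we would shortlist compounds for imitating a defect that the loop's body doesn't explain.

The last deleted residue, R2448, contacts the primer, and keeping it gives roughly normal hairpin extension. The screen is therefore not ready. I will make that 43-residue deletion, an interior deletion sparing both hinges, and R2448A, and titrate them a thousandfold beside our existing enzymes. Both smaller deletions should be active and the point mutant impaired. If so, we need another assay to find loop blockers.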